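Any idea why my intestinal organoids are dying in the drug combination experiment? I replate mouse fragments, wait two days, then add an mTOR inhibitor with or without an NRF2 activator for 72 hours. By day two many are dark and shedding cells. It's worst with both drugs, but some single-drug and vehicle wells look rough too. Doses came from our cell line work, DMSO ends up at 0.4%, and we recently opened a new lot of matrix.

My best bet is that the cultures are already stressed, since the vehicle wells are suffering too, and the drugs are finishing them off. I'd get the controls healthy before reading anything into the combination.

- The new matrix is the first suspect, because lots vary in protein content and stiffness. Compare it with the old or a borrowed lot, keep domes at 70% matrix or more, and let them set for 15 minutes at 37°C before adding warm medium.
- DMSO at 0.4% is often tolerated, but could add to the stress. Aim for 0.1%, matched across wells.
- Small or crowded fragments and tired medium cause patchy death. Plate roughly 100 to 200 similar fragments per 25 µl dome, use fresh growth factors, and renew medium and drugs at 48 hours. If the bad wells are at the edges, fill those with PBS.
- The doses may also be too high. Crypts need mTOR to regenerate, and electrophilic NRF2 activators such as sulforaphane become toxic not far above their active range.

To separate these, split one healthy culture between the two matrix lots, each with 0, 0.1 and 0.4% DMSO in triplicate, and photograph the same organoids daily through day five. Death in just one lot points to matrix, while death that tracks DMSO points to solvent. If everything struggles, replace the medium, particularly the R-spondin, test for mycoplasma and thaw an earlier passage.

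Once controls are healthy, titrate each drug in threefold steps down to a hundredth of your current dose, starting when the organoids are budding. Combine the lowest doses that reduce phospho-S6 and induce Nqo1. If only the combination still kills, that may be a real interaction, and a 24 hour exposure should let you study signalling before they die.

When scoring, remember that dark lumens are normal as shed cells accumulate. Lost buds and a broken outer epithelium are better signs of death, which propidium iodide can confirm.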